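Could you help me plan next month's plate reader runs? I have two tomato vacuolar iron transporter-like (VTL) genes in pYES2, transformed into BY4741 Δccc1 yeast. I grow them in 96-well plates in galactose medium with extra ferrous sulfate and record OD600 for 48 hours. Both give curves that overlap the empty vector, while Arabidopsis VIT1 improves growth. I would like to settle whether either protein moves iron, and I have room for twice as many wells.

Move both constructs into Δccc1 in the DY150 background, a W303 derivative, before booking more runs. A plant VTL that restores growth in DY150 can give no rescue in BY4741. Your reader measures growth just as an agar plate does, so extra wells could simply reproduce a false negative more precisely.

1. Request the mutant together with its wild-type parent.
2. Put empty vector into both. Separately transform the mutant with each tomato gene, VIT1 and, ideally, a VTL known to rescue. VIT1 alone cannot show that weaker activity is detectable.
3. Using galactose medium without uracil, titrate FeSO4 until the empty-vector mutant is suppressed but the positive controls grow. Check that everything grows without added iron.
4. Compare each candidate's curve with the empty-vector mutant's, counting reproducible partial recovery as rescue.

The evidence for this strain preference is limited, so include your existing transformants to see whether it matters for your proteins. For now, record the curves as showing no rescue in BY4741, with transport activity unresolved.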